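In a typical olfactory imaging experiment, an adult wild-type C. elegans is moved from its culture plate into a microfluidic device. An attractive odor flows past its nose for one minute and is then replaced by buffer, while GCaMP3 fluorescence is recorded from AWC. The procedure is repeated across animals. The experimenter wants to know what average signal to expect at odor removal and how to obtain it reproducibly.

The usual approach is to image at once and expect the textbook rise, perhaps a little smaller, but this can be wrong by the whole response. Feeding can effectively shut that rise off.

To see what follows, write each normalized trace as

(F − F₀)/F₀ = R(t, T) + S(t, T) + noise,

where F₀ is a fixed baseline, T is time off food, R is the evoked response and S is spontaneous activity. Averaging suppresses noise, and subtracting the mean of matched buffer-only recordings removes the average S. What remains estimates R. With R(t, 0) near zero, immediate imaging predicts a flat mean however many worms are used.

Obtaining a signal therefore requires increasing T. Its threshold is unknown, so try 0, 15, 30, 60 and 120 minutes on food-free plates, with ten or more different animals at each. Evidence across labs is mixed, and the zero group checks whether yours shows the suppression.

Because S can grow with prolonged starvation, choose the shortest dependable interval. Because both terms depend on T, match it across groups, including time in the device.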